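A haze of labelled protein can linger around the nuclei of permeabilized cells even after washing. The protein, added to measure transport into the nucleus, has stuck to remnants of cytoplasm, where it makes import look weak and can pass for export. Whenever we measure movement, material caught by the surroundings can imitate the process under study.

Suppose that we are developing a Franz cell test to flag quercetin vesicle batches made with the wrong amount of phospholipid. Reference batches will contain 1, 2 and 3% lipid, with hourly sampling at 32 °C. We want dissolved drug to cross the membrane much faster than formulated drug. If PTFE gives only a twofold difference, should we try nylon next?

Here too, transport is judged amid a structure assumed to take no part. Its extensive surface offers many weak contacts, which together can detain what passes. The membrane corresponds to the cell remnants, and the vesicles probably to the sticky protein. Nylon can pass dissolved quercetin as quickly as PTFE does, yet slow a lipid-rich formulation about threefold. The gap would widen, and we would credit the batch with a slowness supplied by the membrane. Microscopists suppress sticking with a trace of detergent, but that could alter our vesicles.

A large gap therefore cannot qualify a membrane, and a twofold gap is no reason to abandon one. Run all three batches and the solution on both materials, presoaked and matched in pore size, with about six replicates. Compare rates and lags, then sonicate each cut-up membrane in ethanol for 15 minutes and assay the drug. Reject a material that combines slower release, longer lag and greater retention, looking hardest at the 3% batch.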